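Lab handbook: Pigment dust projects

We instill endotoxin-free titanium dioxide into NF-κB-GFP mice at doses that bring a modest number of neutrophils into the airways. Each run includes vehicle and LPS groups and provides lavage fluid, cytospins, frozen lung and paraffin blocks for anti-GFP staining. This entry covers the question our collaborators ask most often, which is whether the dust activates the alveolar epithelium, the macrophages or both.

Answer this by qPCR on purified cells. After a mild sterile exposure, an inflamed lung can be GFP-negative in every cell type, probably because staining misses weak activation. A bright LPS slide proves only that strong activation is visible. Evidence for this problem is limited and concerns carbon, so compare slides with transcripts for each new dust.

1. **Find the peak.** Follow whole-lung transcripts, lavage chemokines and neutrophils, starting around 12 hours, because induction may largely fade within a day. Add macrophage collections at 3 and 6 hours to catch early activity.
2. **Replicate each group.** Use at least four independent preparations for dust, time-matched vehicle and LPS. A pool counts once, since pooling hides variation between animals.
3. **Isolate epithelium.** Lavage, perfuse, digest with dispase, separate off CD45-positive cells and deplete fibroblasts. Check purity with pro-surfactant protein C so that signals can be assigned to type II cells.
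4. **Purify lavage macrophages.** Sort them or let them adhere for two hours, because neutrophil Tnf and Il1b can mimic macrophage activation.
5. **Measure several targets.** Run Cxcl1, Cxcl2, Cxcl5, Tnf, Il1b, Nos2, Nfkbia and Nfkbiz. Subtract the mean Ct of Actb and Hprt to get ΔCt, then subtract the same population's mean vehicle ΔCt to get ΔΔCt. Report 2^(−ΔCt) and 2^(−ΔΔCt), which distinguish abundance from induction.
6. **Decide regardless of GFP.** A population responds when several targets rise reproducibly. Dust uptake and high resting expression do not qualify. Record no detectable response when targets stay flat throughout but rise with LPS.
7. **Cross-check.** Induced genes should match lavage chemokines. An unexplained whole-lung signal suggests lost cells, and type I cells remain untested because few survive isolation.

Claiming NF-κB activity itself requires direct evidence such as DNA binding. Claiming that a population starts the inflammation requires depletion or a cell-specific knockout.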